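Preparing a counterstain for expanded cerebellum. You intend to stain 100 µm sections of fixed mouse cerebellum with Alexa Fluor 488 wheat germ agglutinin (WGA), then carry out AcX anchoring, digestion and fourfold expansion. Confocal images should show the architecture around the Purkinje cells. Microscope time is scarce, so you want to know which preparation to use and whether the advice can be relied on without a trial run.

Expect weak signal, because WGA is poorly retained with standard anchoring. For brighter images, stain with biotinylated WGA, add streptavidin acrylamide before gelling, and apply biotin dye after digestion.

Two things need no trial: fourfold expansion dilutes label 64-fold, and bright starting sections guarantee nothing. The loss and the improvement do need checking, as results vary between labs.

Image adjacent sections at matched settings, using your stain, the streptavidin method, and that method without WGA. Keep yours if it suffices. If it is too faint and streptavidin clearly surpasses both, change over.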